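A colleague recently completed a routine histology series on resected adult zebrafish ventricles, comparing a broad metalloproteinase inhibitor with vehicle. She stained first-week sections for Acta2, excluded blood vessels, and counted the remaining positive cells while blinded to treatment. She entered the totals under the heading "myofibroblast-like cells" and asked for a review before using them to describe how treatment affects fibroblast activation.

Her counting is careful, but it does not measure activation. In this model, activated fibroblasts induce postnb and fn1a/b without measurably inducing acta2, and the inhibitor's extra Acta2+ cells lack a col1a2 fibroblast reporter. Adding "-like" still suggests the wrong cell type. She should rename them "interstitial Acta2+ cells of undetermined identity" and explain why. To assess activation, she should label fibroblasts independently, count them, and measure their postnb and fn1a/b. Because the evidence is narrow, she should also check what fraction of her Acta2+ cells carry that label.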